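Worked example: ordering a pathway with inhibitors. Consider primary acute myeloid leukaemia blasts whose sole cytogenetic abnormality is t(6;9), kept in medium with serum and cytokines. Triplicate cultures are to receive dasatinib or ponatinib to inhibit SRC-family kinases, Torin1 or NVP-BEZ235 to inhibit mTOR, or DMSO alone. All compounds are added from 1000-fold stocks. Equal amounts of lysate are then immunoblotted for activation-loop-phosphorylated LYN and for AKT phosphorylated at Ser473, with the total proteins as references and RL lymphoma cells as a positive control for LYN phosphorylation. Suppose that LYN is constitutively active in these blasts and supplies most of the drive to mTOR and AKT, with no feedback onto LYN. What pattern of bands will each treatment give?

It helps to place each phosphosite relative to the drugs. LYN's activation loop is phosphorylated mainly by LYN itself, so that band should fade when the kinase is inhibited. AKT Ser473 is phosphorylated by mTORC2, which both Torin1 and NVP-BEZ235 block at the active site. You therefore should not expect the rebound often seen with rapamycin, and BEZ235's additional inhibition of PI3K pushes in the same direction.

Dasatinib and ponatinib also inhibit ABL1, so I considered whether that could account for their effects. ABL1 would have to be a major driver of LYN or AKT here. However, t(6;9) produces DEK–NUP214, there is no sign of an ABL1 fusion, and both drugs inhibit LYN directly. With LYN supplying most of the drive, ABL1 inhibition should change little.

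A more relevant off-target is FLT3, because FLT3-ITD is common in t(6;9) disease and invisible on a karyotype. Ponatinib inhibits it, whereas dasatinib does so poorly at usual concentrations. This, or residual signalling from serum and cytokines, could alter how completely phospho-AKT falls, but under your premise it would not change the direction.

With DMSO at the matching 0.1%, you should see clear phospho-LYN, typically a doublet near 53 and 56 kDa, and clear phospho-AKT near 60 kDa. Dasatinib and ponatinib should each greatly weaken both signals, perhaps leaving a little phospho-AKT. Torin1 and NVP-BEZ235 should each greatly weaken or abolish phospho-AKT while leaving phospho-LYN at the DMSO level. Total LYN and AKT should stay steady over a short treatment, and the RL lane should show phospho-LYN. That asymmetry is the pattern expected with LYN upstream of mTOR-dependent AKT phosphorylation.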